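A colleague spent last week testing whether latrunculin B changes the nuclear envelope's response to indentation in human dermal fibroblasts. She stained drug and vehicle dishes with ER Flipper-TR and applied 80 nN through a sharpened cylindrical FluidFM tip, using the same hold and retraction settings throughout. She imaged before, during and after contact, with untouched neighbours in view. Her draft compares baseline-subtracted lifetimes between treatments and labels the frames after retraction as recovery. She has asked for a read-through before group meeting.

Her design supports the comparison, and the recovery label can stay. Had she indented this deeply with a pyramid, removal could have driven envelope and ER lifetimes up again, and the broader loading could have concealed an actin effect. She used a sharpened cylinder, which confines the load more closely and is not expected to produce that second increase. There is no reason to repeat the work with another tip.

She should finish in the standard way. The long lifetime comes from a two-exponential reconvolution with the short component fixed per image, keeping the envelope separate from ER and contact pixels. Indented minus baseline gives each cell's response, and each later value minus baseline gives what remains during recovery. The untouched neighbours provide the drift estimate.

Her slide should show individual cells and the difference between drug and vehicle, with a confidence interval that accounts for cells sharing a dish. Resting lifetimes belong beside it, since a treatment can alter lipid packing before any force is applied. She can then interpret the difference as she planned.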